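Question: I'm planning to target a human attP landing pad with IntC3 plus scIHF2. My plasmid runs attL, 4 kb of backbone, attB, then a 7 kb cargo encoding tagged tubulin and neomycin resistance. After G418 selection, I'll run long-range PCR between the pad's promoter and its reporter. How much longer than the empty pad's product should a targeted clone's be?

Best answer: Your plasmid has two recombination sites, so its size alone doesn't define the product. When several reactions are possible, it is tempting to assume the one familiar from nature, but a modified enzyme in different cells may rank them differently. Here you might suppose that attL and attB first recombine to drop the backbone, leaving 7 kb to insert. You would then reject a larger band as a rearrangement, or miss it through too short an extension.

Expect about 11 kb extra. IntC3 tends to join the pad to attL in preference to attB, taking in the complete plasmid. This is unexplained and rests on few clones. Open your map at attL to get promoter, attP, backbone, attB, cargo, attL, reporter. Whole-plasmid entry through attB would also add 11 kb, so run short promoter–backbone and cargo–reporter PCRs, alongside pairs for the attB and backbone-free routes, and sequence both junctions.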